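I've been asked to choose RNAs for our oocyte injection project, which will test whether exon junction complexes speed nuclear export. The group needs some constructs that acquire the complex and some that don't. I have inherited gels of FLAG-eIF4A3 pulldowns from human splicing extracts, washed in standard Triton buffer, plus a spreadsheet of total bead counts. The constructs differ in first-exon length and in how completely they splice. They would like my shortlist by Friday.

A shortlist ranked on those counts could put a construct with no complex in the positive group. Poor splicers may linger in spliceosomes, where eIF4A3 can be present without gripping the RNA. We would then be comparing export between wrongly labelled groups.

I need fresh reactions and a condition that only deposited complexes withstand. That condition is 1% Empigen BB, kept in from bead binding through the last wash. Should I crosslink first? No, because once MAGOH–Y14 has latched eIF4A3 shut, the whole unit tolerates the detergent. Even tagged Y14 brings down the mRNA through its partners.

I'll splice each candidate for two hours with FLAG-eIF4A3, FLAG-Y14 or tag alone, then process equal portions with and without Empigen. I'll quantify the spliced band separately, subtract the tag-only signal, divide by its input band and multiply by the fraction of input loaded.

Positives must come down with both baits in Empigen. Negatives must make spliced mRNA that stays near background, as I'd expect with a first exon of about 15 nucleotides. I can't assume perfect yield, so a known positive goes through both buffers too.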